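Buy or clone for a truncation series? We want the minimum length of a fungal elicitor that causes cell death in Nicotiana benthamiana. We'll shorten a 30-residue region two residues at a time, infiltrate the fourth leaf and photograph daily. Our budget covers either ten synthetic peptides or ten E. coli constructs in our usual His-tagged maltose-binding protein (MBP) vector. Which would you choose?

A truncation series places its boundary at the first failure, so it depends on failure meaning that an essential residue has gone. But cutting a segment loose also removes its surroundings. It may then survive less well or adopt another shape, and fail with every essential residue still present.

Those explanations are untested, but the effect is real in one fungal elicitor family. A free peptide can trigger reactive oxygen species (ROS) and leave tissue alive, while that segment kills at 1 µM as a His-MBP fusion. With peptides alone, you risk setting the minimum too long or discarding the right region altogether.

So clone for the death assay, and use peptides for any ROS mapping. Purify the fusions on nickel resin without removing MBP. Titrate the full-length protein from roughly 1 nM to 1.5 µM, then test all truncations at one molarity well above its half-maximal dose. Every leaf needs identically purified MBP and the full-length fusion. If you can afford one peptide, match it exactly to your core fusion to see whether your elicitor is affected.

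Score days two to five in three independent experiments. Draw the boundary where a fusion repeatedly looks like MBP while a longer one kills, checking the inactive one by mass, since gels barely show a lost insert. Report the minimum with its readout, format and dose.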